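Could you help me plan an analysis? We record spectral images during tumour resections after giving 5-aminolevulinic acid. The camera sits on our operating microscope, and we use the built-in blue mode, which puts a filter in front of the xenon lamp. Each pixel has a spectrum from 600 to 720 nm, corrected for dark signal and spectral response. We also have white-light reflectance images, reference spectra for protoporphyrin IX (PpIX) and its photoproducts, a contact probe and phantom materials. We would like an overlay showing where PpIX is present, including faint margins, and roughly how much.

The most important choice is to let your background slope upward as well as downward. Autofluorescence declines over this range, but some lamp light passes the blue filter and reflects from the tissue. That light increases toward the red, can dominate the background, and is untouched by your corrections. Requiring a declining background would widen your uncertainties and probably understate faint PpIX.

1. Fit every pixel by least squares to F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, with Pₖ as your photoproduct references. Require a ≥ 0 and cₖ ≥ 0. Put no bounds on b₀ or b₁.

2. Inspect residuals from PpIX-free phantoms, normal tissue and glare. A line is workable, though not proven best. Add curvature or a measured leakage spectrum only if a repeatable pattern remains. The underestimation is reasoned rather than measured, so gauge it by adding known PpIX signals to blank spectra and refitting.

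3. Calculate the covariance s²(AᵀA)⁻¹ from the design matrix A and residual variance s². Multiply the standard error of a by about 3.9 to get its 99.99% half-width h, using Student's t if you have few channels. Draw the overlay with opacity max(0, 1 − h/a), or zero where a = 0. A fixed concentration cutoff would mislead, because blood can raise the detection limit tenfold or more.

4. For amounts, divide a by Rx·Rm^p, using calibrated reflectances at 465–485 nm (Rx) and 625–645 nm (Rm). Start with p = −0.7 and a correction factor limited to 0.2–10, then set your own exponent, limits and scale with phantoms of varied absorption and scattering. Distrust the correction below about 1% blood.

5. Test dilutions against matched blanks, requiring a contrast-to-noise ratio above three, and compare with your probe.

Experience with this approach is limited, and identifying tumour would need separate validation against histology.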